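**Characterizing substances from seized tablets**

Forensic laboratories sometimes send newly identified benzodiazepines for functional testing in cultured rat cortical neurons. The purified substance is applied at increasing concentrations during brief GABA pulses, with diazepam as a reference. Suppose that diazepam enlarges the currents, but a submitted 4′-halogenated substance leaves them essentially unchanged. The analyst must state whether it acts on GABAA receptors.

Reporting "inactive" at this stage could dismiss a substance that has two actions. Enhancement at the classical site and inhibition elsewhere can add up to an unchanged current, even when the inhibition alone would remove around a third of it.

The deciding measurement is a second full curve, about 1–3000 nM, in 3 µM flumazenil. Use GABA near EC10, pre-apply the drugs, and establish that flumazenil prevents diazepam enhancement. At each concentration, calculate I(GABA + flumazenil + substance) / I(GABA + flumazenil), adjusted for rundown in time-matched controls. Obtain at least four independent experiments.

If this ratio declines with concentration to a plateau whose confidence interval excludes 1, report no net modulation alone, with inhibition revealed by flumazenil that suggests opposing actions. If it remains at 1, report no detectable modulation and examine silent binding by diazepam competition. Competition by itself is ambiguous, since inhibition elsewhere also shrinks the diazepam response.

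Masking rests on sparse evidence from one receptor subtype, whereas neurons contain a mixture. Recombinant receptors lacking the classical site offer a check, as inhibition should appear there directly. Neither outcome establishes effects in people.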